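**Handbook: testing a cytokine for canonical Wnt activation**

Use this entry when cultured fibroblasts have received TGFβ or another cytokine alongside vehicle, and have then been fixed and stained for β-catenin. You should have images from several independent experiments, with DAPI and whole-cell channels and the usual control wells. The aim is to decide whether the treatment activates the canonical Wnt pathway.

1. Score each cell as **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**. TGFβ can raise β-catenin in all compartments without activating Wnt transcription, so neither bright nuclei nor more dephosphorylated "active" protein proves activation. Division removes a proportional rise.
2. Define the nucleus by DAPI and the cytoplasm as the remaining cell area. Take both backgrounds from secondary-only cells, since unsubtracted background drags ratios towards one.
3. Compare APC knockdown with non-targeting siRNA to learn how far real activation moves your ratio.
4. Summarise by experiment and pair treatment with vehicle, because cells sharing a well are not independent.
5. Report both intensities with the ratio. A rise in both nuclear intensity and ratio supports activation, whereas general brightening with a level or falling ratio means accumulation without enrichment.
6. If spreading changes, repeat with a perinuclear ring, since shape affects cytoplasmic intensity.
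7. Verify with AXIN2 or TOP/FOP in matched serum. Results vary among laboratories, and weak or brief activation might escape this assay.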